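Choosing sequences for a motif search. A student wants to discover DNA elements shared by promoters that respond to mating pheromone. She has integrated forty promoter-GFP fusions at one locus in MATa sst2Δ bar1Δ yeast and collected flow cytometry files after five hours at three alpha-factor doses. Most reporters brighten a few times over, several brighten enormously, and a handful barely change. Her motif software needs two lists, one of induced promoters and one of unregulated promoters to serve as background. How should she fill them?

The search can only be as good as the lists, and raw brightening will put promoters in the wrong ones. Pheromone changes cell shape and raises reporter protein per cell generally, by roughly three- to fourfold in highly sensitized strains. This boost multiplies any specific regulation. A promoter that triples its signal may therefore belong in the background, while one that stays flat may be repressed. Dose dependence and a requirement for Ste12 cannot settle the matter, because the boost shows both. It also persists in far1Δ cells, which escape arrest but still shmoo.

The student should sort her promoters as follows.

1. Place the same GFP under PGK1 and TDH3 promoters at the same locus in the same background. Run these constitutive controls and a reporter-free strain beside the candidates at every dose and time. This is the essential addition, even if it means repeating the experiment.
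2. Record side scatter (SSC) as a proxy for size and morphology, using gates that retain shmoos.
3. Subtract treatment-matched autofluorescence to obtain F, and calculate R = F(treated)/F(untreated).
4. Calculate N = F/SSC on a linear scale, followed by N(treated)/N(untreated).
5. Verify that this normalized ratio is near one for the controls. Otherwise, scatter has not adequately captured the boost.
6. Take the controls' raw fold change as the boost B for each condition, and cross-check with R/B, carrying replicate uncertainty from both terms. B must be measured in her own strain.
7. Assign promoters with corrected values clearly above one to the induced list, and those near one to the background. Set aside ambiguous cases and those clearly below one, and confirm apparent regulation by measuring mRNA.

She should report raw and corrected values with both lists. The mechanism of the boost remains unresolved, so a place in the background means only that no promoter-specific regulation was detected.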